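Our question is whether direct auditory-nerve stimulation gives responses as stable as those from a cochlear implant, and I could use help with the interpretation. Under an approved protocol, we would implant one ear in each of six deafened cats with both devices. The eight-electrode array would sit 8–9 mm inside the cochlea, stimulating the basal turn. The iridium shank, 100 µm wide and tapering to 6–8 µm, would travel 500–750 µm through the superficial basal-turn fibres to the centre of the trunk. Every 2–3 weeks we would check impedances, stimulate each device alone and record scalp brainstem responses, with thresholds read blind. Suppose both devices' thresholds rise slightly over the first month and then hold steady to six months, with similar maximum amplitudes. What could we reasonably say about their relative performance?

Your signal starts as current leaving a contact. Some excites fibres and some is shunted through fluid or tissue, so early encapsulation could raise either threshold slightly. Impedances will help you interpret that, and stimulating each device alone avoids direct interaction.

The cochlear implant's spikes then travel along basal-turn fibres, past the shank. Any fibres cut there would drop out of its response, potentially flattering the penetrating device. However, a track at most 100 µm wide and 750 µm deep covers under 0.075 mm², and roughly half that with taper, in a trunk of roughly a square millimetre or more. The basal share lost could be higher, but the array recruits a broad population, most of which should bypass the track. Hiding a substantial implant advantage would take much wider damage. Continuing injury on that scale should also produce rising thresholds or falling amplitudes, whereas a one-off insertion loss would mainly shift the baseline.

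Finally, the scalp recording sums synchronized activity and discards information about which fibres fired. Threshold can survive modest fibre loss, so follow maximum amplitude over time too. Similar maxima need not mean that the devices recruit the same fibres.

You could reasonably say that, after a small early rise, direct nerve stimulation gave thresholds as stable as the cochlear implant's through six months, with comparable maximum responses in these dual-implanted ears. Shank injury is unlikely to overturn that. Claiming an undamaged nerve would need histology or implant-only ears, and these recordings would not establish equal selectivity or hearing quality.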